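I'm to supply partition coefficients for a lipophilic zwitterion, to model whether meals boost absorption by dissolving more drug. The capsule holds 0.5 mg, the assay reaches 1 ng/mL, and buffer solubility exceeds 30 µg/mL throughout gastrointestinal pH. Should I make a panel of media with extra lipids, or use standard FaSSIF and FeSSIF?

Assay sensitivity would be the obvious concern, but I have four orders of magnitude to spare. What gives me pause is letting a pared-down fluid represent the intestine, since fitted constants inherit a recipe's omissions. Oleic acid, absent from standard media, can halve such a compound's fasted solubility and move fed solubility either way with pH. Omitting it can inflate fasted exposure and hide a food effect, hence the case for separate fits with and without lipids.

That error needs solubility to limit fasted absorption, though. My dose in 250 mL gives 2 µg/mL, at most a fifteenth of what buffer holds with no micelles at all. Weaker micellar solubilisation couldn't push it to saturation. I'll use standard FaSSIF at pH 6.5 and FeSSIF at pH 5, and fit that pair.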